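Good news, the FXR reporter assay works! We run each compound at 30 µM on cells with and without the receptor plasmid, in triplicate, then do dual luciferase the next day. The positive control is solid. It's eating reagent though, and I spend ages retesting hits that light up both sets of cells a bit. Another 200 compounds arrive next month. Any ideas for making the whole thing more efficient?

I'd screen the new compounds on receptor-containing cells only, at 10 µM in duplicate, and save the no-receptor comparison for hits. That takes you from six wells per compound to two. The lower concentration should also reduce the weak signals in both sets, which are commonly nonspecific at 30 µM. Stay at 30 µM if you're screening fragments or expect weak agonists.

Before switching, check your existing data to see whether two replicates would have found the same hits, and run a few real ones at 10 µM. Look at firefly and Renilla separately, too. Falling Renilla inflates the ratio and often means toxicity, while firefly rising in both sets suggests general transcriptional effects or luciferase inhibitors stabilizing the enzyme. Endogenous FXR can also contribute in liver or intestinal lines, which you'd recognize by your positive control working without the receptor plasmid.

Set a retest rule in advance, such as three standard deviations above vehicle and 20% of the positive control response, with Renilla at least 70% of vehicle. Take those hits straight into one six-point, threefold dilution series from 30 µM, with and without receptor, and drop any whose curves overlap. Confirm the best by qPCR for SHP or BSEP in FXR-expressing liver cells.

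To save reagent, try half volumes on a control plate, or use white half-area plates. A Z-prime above 0.5 means you're fine. Transfect cells in bulk before plating, and add compounds by multichannel from a master plate at matched DMSO, ideally 0.1 to 0.3%. With 80 compounds and 16 controls per plate, the whole set fits on six plates.

If bulk transfection gives even wells, you can read firefly alone in the first pass and keep dual luciferase for confirmation, though you'll lose the early toxicity warning. A stable line or 384-well format is only worth setting up if batches like this will keep coming.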